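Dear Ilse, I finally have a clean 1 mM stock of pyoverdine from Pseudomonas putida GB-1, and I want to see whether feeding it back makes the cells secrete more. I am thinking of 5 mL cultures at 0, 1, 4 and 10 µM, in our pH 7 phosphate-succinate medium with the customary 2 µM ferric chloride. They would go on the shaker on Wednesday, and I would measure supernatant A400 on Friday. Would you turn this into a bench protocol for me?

The customary design compares everything with a ferric chloride control, and that control is already induced. In your medium, GB-1 makes so much pyoverdine on 2 µM FeCl3 that cultures given 10 µM finish below it. You would see repression and miss the stimulation. On fresh 2 µM FeSO4, untreated cells make almost none for two days, while the 10 µM cultures reach the same level as they do on ferric iron. Changing the salt is therefore the essential edit.

1. Start soaking the glassware in acid by Monday, so that it gets at least two days. Rinse it six or seven times in ultrapure water.
2. Make the medium with 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid per liter, at pH 7.
3. Set out six 5 mL tubes for each of your four doses, and add the pyoverdine.
4. On Wednesday, dissolve FeSO4·7H2O, pass it through a 0.2 µm filter, and bring three tubes per dose to 2 µM. Give the other three 2 µM FeCl3. Iron goes in last as a precaution against precipitation.
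5. Disperse a loopful of cells in 1 mL of medium and transfer 10 µL to each tube. Shake at 150 rpm and room temperature until Friday.
6. Spin for 5 minutes at 13,000 g and read the supernatants. Divide A400 by 0.019 to get micromolar pyoverdine in a 1 cm cuvette, then deduct the dose.

When you write this up, mention that treated and untreated tubes probably differ in iron form as well, since pyoverdine is expected to turn Fe(II) into its Fe(III) complex.

Expect just 1 µM to lift the ferrous cultures to tens of micromolar. Make your main figure from that series, with the zero-dose FeSO4 tubes as the reference.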